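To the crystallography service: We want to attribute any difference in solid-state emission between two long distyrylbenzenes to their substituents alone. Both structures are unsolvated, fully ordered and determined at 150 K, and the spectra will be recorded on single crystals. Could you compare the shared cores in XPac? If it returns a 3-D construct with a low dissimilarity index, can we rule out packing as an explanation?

Reply: Temperature differences often muddy such comparisons, but both your structures come from 150 K. What concerns us is that the program chooses which molecules correspond and then scores only those. A score calculated after the disagreements have been dropped can be excellent however many there were. Your low index might describe half of each crystal, and you would credit the substituent with an emission shift caused by different neighbours.

So that result would establish only a shared construct. XPac can find three-dimensional repetition among alternate molecules, even without solvent. Mercury exposes unmatched neighbours, but its default 15 molecules may cover just one double layer of compounds this long and miss a change in stacking.

We will check that the construct contains every molecule, then overlay 30 in Mercury at 20% and 20°, with molecular differences allowed. Treat the pair as isostructural only if nothing is skipped, the cluster crosses into another double layer, and all 30 match.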